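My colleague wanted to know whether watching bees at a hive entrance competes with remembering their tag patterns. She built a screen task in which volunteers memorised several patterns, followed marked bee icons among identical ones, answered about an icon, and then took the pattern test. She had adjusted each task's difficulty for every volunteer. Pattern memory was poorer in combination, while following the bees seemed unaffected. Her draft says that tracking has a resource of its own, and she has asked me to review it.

The conclusion goes beyond what this sequence can show. The patterns had to be held throughout a task that volunteers were free to put first. A shared resource could therefore produce exactly this outcome, with memory paying for both. Her calibration was worthwhile, but neither it nor taking the bee answer first rules that out.

I recommend rerunning with matched timing. Present the patterns and mark the target bees in one display lasting about 1.2 seconds. Blank the patterns and remove the marks while the bees move. At the end, ring one bee and show the test patterns at the same instant. Only then reveal which single, randomly chosen judgement is needed. Use those displays for the single-task blocks too.

For each volunteer and task, subtract dual-task from single-task log odds, ln[p/(1−p)], and check that baselines are below ceiling. Losses on both tasks would show mutual interference, though possibly during encoding. If storage alone interests her, separate encoding periods are still useful, but unchanged tracking remains weak evidence of independence.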